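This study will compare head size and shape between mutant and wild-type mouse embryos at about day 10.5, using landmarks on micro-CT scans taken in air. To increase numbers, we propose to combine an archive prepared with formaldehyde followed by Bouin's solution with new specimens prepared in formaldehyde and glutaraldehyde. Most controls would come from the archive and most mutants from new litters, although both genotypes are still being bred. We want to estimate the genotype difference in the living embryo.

The primary comparison will use only mutants and controls processed identically. Formaldehyde followed by Bouin's can remove about a quarter of the linear size of these soft heads and change their shape, whereas glutaraldehyde mixtures shrink them far less. Simple pooling could therefore make the mutants appear larger, or differently shaped, through preparation alone.

1. We will collect new embryos of both genotypes and fix them overnight at 4°C in phosphate-buffered saline containing 4% formaldehyde and 5% glutaraldehyde. A 1 hour soak in iothalamate meglumine at room temperature will follow. This limits distortion without guaranteeing its absence, and loses somewhat less than a tenth of linear size.
2. Because laboratories obtain differing results, we will calibrate both this protocol and the archive's exact schedule ourselves. For each protocol and genotype, six to ten embryos will be photographed submerged beside a scale when fresh, after each fixation step and after scanning. A few will be repositioned and photographed again to estimate error.
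3. Size retention will be calculated for each embryo as final centroid size divided by fresh centroid size. Shape change will be assessed separately, after removing position, rotation and scale.
4. Where retention is consistent, our first attempt at correction will be to divide measured size by mean retention, using separate values for genotypes if they differ. No cube root will be taken. Factors from side-view photographs will be applied to matching side views of the scans, and three-dimensional sizes will be reported as fixed.
5. Scaling cannot undo deformation. If shape change in new material approaches the genotype effect, we will try gentler handling and a supported mount, then reassess it.

Archived heads will enter a secondary size analysis only if their calibration is consistent, and a shape analysis only if distortion is well below the effect of interest. Otherwise, we will report them separately as fixed specimens.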